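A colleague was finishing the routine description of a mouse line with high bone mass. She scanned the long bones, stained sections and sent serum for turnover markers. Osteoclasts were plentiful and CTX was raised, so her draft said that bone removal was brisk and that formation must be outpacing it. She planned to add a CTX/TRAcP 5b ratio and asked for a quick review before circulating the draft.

Review: The conclusion is premature. Mice crowded with nearly inactive osteoclasts can still have more than double the usual CTX. The proposed ratio cannot settle matters, because a fault that blocks resorption may also hold down TRAP release.

Every such line needs a functional test. She should differentiate mutant and littermate precursors on bone slices, taking them from spleen if bone fills the marrow, and calculate area resorbed per osteoclast. Resorption is defective if the cells form but the confidence interval for mutant over wild type sits below a cutoff chosen beforehand from control variation.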